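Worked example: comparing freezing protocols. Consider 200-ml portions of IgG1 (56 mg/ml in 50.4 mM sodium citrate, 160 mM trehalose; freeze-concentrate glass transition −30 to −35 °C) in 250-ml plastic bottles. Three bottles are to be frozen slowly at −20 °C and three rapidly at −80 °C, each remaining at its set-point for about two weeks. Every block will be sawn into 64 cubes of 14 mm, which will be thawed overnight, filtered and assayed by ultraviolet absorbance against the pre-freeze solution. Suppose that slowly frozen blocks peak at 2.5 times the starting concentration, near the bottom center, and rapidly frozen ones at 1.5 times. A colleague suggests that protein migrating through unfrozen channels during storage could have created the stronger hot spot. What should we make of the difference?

Let's start with what freezing does. Growing ice rejects protein and excipients, and the dense, enriched liquid sinks. Slow freezing gives this convection more time, so we expect a stronger hot spot near the bottom center.

Our colleague has a fair point, because only the −20 °C blocks are stored above the glass transition. But to raise a cube from 1.5 to 2.5 times, a lot of protein must travel something like 14 mm. Here trehalose does more than stabilize the antibody: together with citrate and the protein itself, it turns the channels into an extremely thick syrup of roughly 70% solids. Even if we allow a viscosity only ten thousand times that of water, diffusion covers roughly 0.1 mm in two weeks, and it would not build a peak anyway. Gravity drainage could, but so close to the glass transition the syrup is probably far thicker than that, and flow through microscopic channels should fall well short of a cube's width.

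Next we ask whether anything else changes the protein we count. Trehalose can crystallize at −20 °C and promote aggregation, but filtering out aggregates would lower the slow-frozen peak. Citrate shifts little in pH on freezing, and neither excipient absorbs appreciably at 280 nm. The bottle and filter adsorb negligible amounts against 56 mg/ml. Sawing smears a little material and averages the peak over a cube, which blunts it in both groups. Overnight thawing cannot move protein between separate cubes, provided we cap the tubes and mix before sampling. None of this plausibly creates an extra 56 mg/ml.

We should therefore read the difference as a real effect of the freezing protocol, with slow freezing concentrating the antibody to about 140 mg/ml against 84 mg/ml for rapid freezing. The pattern was very likely set while the blocks solidified, and two weeks of storage should have added little.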